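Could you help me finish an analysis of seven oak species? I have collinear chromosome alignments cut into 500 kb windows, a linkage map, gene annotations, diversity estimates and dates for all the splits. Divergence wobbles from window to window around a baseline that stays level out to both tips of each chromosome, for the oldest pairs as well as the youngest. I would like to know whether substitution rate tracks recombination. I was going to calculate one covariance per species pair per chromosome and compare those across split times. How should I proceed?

Calculate the whole-chromosome covariances as you intended, and plot them against split time T. For divergence d, recombination X and substitution rate k,

Cov(d, X) ≈ Cov(ancestral diversity, X) + 2T·Cov(k, X).

Half the slope therefore answers your question. A positive value for one young pair could simply reflect ancestral diversity.

I would want a separate interior estimate if heavily recombining ends pulled further above the baseline as splits deepened, because that can make a negative interior relationship look positive overall. Your baseline stays level to the tips even in the oldest pairs, so there is no terminal excess to remove.

Next, obtain intervals by drawing genomic blocks with replacement, using each draw for all pairs. Then see whether exon density or GC content accounts for the trend. Compare its size with the diversity–recombination covariances in your living oaks, since a much larger change is unlikely to come from bigger ancestral populations.

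Results from different labs do not agree on this relationship, so check that your chromosomes agree before giving one overall answer.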